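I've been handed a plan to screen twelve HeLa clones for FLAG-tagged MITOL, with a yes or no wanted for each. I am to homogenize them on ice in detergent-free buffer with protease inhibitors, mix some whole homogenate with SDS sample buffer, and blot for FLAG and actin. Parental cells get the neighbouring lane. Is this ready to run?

A cross-reacting band is the obvious worry, but the parental lane covers that.

What catches my eye is the spell when broken cells sit with their enzymes still working. Whatever stays reactive can change a sample before I read it, much as peroxide in culture medium inactivates secreted myeloperoxidase before anyone assays it.

Here a good deal of MITOL could leave the mitochondria despite crossing the membrane four times, probably pulled out by the ATPase p97. If I were comparing pellet with supernatant, I'd underestimate the mitochondrial share. I'd then want NMS-873 in the buffer and stepwise spins, a workable pairing in which the inhibitor's own effect is unproven.

But I'm separating nothing. Attached and detached MITOL enter the same lane, so movement between them cannot turn a positive clone negative.

The plan can run as written. I'll load equal protein, check actin, and keep clones with a FLAG band of the right size that the parental cells lack.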